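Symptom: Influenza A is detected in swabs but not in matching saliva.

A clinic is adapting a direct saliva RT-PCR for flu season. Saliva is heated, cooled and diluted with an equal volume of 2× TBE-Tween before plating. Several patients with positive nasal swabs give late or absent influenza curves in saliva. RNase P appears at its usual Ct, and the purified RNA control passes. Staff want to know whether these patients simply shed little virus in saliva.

Likely cause: Low shedding is possible, but first ask whether tubes are vortexed or pipette-mixed just before plating. This brings up particulates that may inhibit viral detection even while RNase P amplifies.

Correction: Mix once when adding buffer. Rest the tubes upright at room temperature for no less than five minutes, then move 5 µL of the top layer into 15 µL of master mix. Repeat the rest whenever sediment rises. Validate any brief spin before substituting it for the wait.

Verification: Support for this practice comes from spiked SARS-CoV-2 samples, and findings differ among labs, so confirm it for influenza. Add inactivated virus to a few dozen unpooled negative salivas before heating. Compare replicate Ct values and detection with and without resuspension. Check that the influenza primers work in saliva as well as on purified RNA.

If the problem persists: Settling does not recover every specimen. Run a separately spiked aliquot, where a late or missing signal points to interference. Use extraction or the swab result for those patients, because further dilution and extra heating are unreliable remedies.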